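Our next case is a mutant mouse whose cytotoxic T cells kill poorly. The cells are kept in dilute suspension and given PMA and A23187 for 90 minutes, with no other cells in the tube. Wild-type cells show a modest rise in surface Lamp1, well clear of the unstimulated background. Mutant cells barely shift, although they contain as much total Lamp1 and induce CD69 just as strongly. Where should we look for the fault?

Remember that when targets are present, failed drug rescue can reflect poor adhesion, since the extra secretion they evoke needs integrins. These tubes, however, contain no targets. The mutant has lost the response to the drugs themselves, which wild-type cells clearly show, so failed target contact cannot explain it.

We therefore take the standard reading, a secretory defect. Image granule transport, then examine docking and fusion. Experience with these drugs varies among labs, so at your own bench check that controls rise above background, as they do here.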